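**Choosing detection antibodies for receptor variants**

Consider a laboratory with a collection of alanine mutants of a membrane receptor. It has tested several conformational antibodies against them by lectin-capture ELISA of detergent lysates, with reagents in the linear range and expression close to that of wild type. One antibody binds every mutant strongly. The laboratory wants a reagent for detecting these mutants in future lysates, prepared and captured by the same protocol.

The laboratory should choose that antibody. Lysate results can mislead when they are used to claim that a fold tolerates substitution, because mutants that bind after extraction may lose binding when examined in cells. Such a claim requires repeating the panel on membrane-associated protein, including the apparent successes. Here, however, the intended sample is the solubilized, captured receptor itself, which the ELISA measures directly. It is enough to calculate 100 × (mutant − mock)/(wild type − mock), confirm that binding stays high across replicates, and record the extraction conditions.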